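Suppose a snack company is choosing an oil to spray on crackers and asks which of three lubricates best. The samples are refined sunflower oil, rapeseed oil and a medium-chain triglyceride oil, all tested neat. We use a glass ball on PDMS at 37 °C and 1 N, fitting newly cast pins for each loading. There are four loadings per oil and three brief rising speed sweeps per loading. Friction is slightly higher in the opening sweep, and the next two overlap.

Before averaging, ask whether the material in the cup could have changed between sweeps. In a thickened emulsion it can. Shear and warmth break down its structure, at a rate that depends on the recipe, so the first sweep is the only record of the nearly intact product. Removing it can hide the difference between a full-fat product and a light one.

But our samples are neat liquid oils. They have no droplets to merge and no starch or gum network to disrupt, and a brief run at this temperature leaves them essentially unchanged. The pins, meanwhile, are new every time. Ordinary running-in is the sensible reading, and we can use the ordinary treatment.

Begin by confirming that all loadings had the same temperature equilibration, rests and time in contact with the pins. Then set aside sweep 1 for every oil, and record that you did so.

Next, verify that sweeps 2 and 3 agree within the scatter between loadings for all three oils, as their overlap suggests. At each speed, average their friction coefficients within each loading: m = (μ₂ + μ₃)/2.

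You now have four values of m per oil at each speed. Take their mean and standard deviation. Your sample size is four, because two sweeps on one loading share the same oil and pins. To generalize beyond these bottles, you would need separate production lots.

Plot the three mean curves together against log speed, with their scatter, and compare them over the whole range. Lower friction means better lubrication at that speed, and the ranking need not be the same everywhere.

Should anyone question the exclusion, clean a used set of pins and load fresh oil. You would expect the initial excess to be largely gone. One averaged curve per oil is the right thing to send the company.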